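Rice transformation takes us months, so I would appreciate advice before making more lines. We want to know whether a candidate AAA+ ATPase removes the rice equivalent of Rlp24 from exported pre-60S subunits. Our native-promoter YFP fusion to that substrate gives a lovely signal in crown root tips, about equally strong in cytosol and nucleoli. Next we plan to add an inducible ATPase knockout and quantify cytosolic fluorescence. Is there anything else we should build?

A cytosolic pixel records free and particle-bound protein together. When the cytosol starts as bright as yours, a growing bound pool can be hidden within a shrinking total. Arabidopsis RPL24C-YFP has that same baseline, and its cytosolic signal decreases when release fails, opposite to the behavior in yeast and human cells.

Build a reporter from a factor that is normally nucleolar and can leave the particle only after your substrate. My first choice would be the rice counterpart of NOG1-1, with YFP at its N terminus. BUD20-YFP is a fallback with only qualitative support. The plant evidence is thin and the release order comes from yeast, so validate it in rice. Uninduced cytosol should be almost dark, and leptomycin B should retain the fusion in the nucleus. Start with the Arabidopsis dose of 10 µg/mL.

Try imaging three days after induction, keeping acquisition settings fixed. Subtract background from mean cytosolic intensity and look for a gain exceeding the spread among control roots. Avoid relying on a cytosol-to-nucleus ratio, which nuclear loss alone can raise. Finally, confirm by mass spectrometry that gradient-purified cytosolic 60S particles retain the substrate along with NOG1 and BUD20.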